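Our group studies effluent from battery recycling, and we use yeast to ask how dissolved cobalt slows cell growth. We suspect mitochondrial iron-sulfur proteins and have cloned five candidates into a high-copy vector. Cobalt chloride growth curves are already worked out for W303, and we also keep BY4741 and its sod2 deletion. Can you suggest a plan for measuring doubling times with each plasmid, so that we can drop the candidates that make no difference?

Do not drop anything on W303 results alone. Its mitochondria may have enough reserve that more of a real target brings no benefit. Under copper stress, extra ferredoxin helps BY4741, which is defective in the respiratory regulator Hap1, yet does not detectably help W303 or BY4741 with HAP1 restored. That precedent is narrow and its mechanism unproven, so check whether it carries over to cobalt.

1. Put your strongest candidate and empty vector into both BY4741 and W303. Leave the sod2 mutant frozen, because losing antioxidant protection can turn extra iron-sulfur protein into a liability.
2. For each host, find a cobalt dose that clearly slows the vector control without arresting it.
3. Record treated and untreated growth in three independent experiments, and compare rates as ln(2)/doubling time. Watch for harm as well as protection.
4. Screen the rest in whichever host shows protection, favoring BY4741 if neither does.
5. Revisit important negatives with weakened alleles at a dose the wild type barely notices. This can work even in W303.

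Confirm damage to the protein directly before calling it a cobalt target.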